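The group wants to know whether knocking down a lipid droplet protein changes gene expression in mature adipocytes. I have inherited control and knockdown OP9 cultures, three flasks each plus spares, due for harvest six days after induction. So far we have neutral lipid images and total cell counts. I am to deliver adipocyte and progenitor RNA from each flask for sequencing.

The expression comparison depends on which cells enter each lysis tube. If I label the top "adipocytes" and the bottom "progenitors", I could get one nearly empty sample and one full of adipocyte RNA. At this age, an OP9 pellet is expected to contain all stages, spanning roughly 7–40 µm and including many cells over 35 µm. Flotation can work for C3H10T1/2, human marrow stromal and mouse ear mesenchymal cultures, but the difference is unexplained. I will rehearse on spares from both conditions.

1. I will mix each suspension and reserve some before centrifuging.
2. After a gentle spin, I will keep everything and look for nucleated cells with lipid in the pellet, the liquid and the surface film. This check matters most, since I cannot assume the knockdown behaves like the control.
3. I will count and size the pellet against the reserve, concentrating on cells over 30 µm. Complete recovery by pelleting has not been established. Any shortfall sends me looking for cells above and for lipid released by breakage.
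4. I will define maturity by size plus droplet morphology, because roughly 20–60% of small cells can also take up neutral lipid dye.
5. I will collect and wash any floating layer. For pelleted adipocytes, and to match sizes between conditions, I will use deterministic lateral displacement, in which micropillars steer large cells aside. I expect to lose under a tenth of them, whereas a fluorescence sorter could cost about half even at 10 psi.
6. I will start with 42 µm gaps and a one-fifteenth row shift, for a cutoff near 19 µm, and calibrate with our cells. I will stir and filter the input, then spin gently to undo the roughly fortyfold dilution.

Only after seeing what each output contains will I add lysis buffer.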